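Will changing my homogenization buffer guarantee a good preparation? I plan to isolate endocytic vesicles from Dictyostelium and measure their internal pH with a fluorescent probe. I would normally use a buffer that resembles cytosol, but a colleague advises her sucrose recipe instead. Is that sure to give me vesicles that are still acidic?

Yes, expect mildly acidic vesicles if you work quickly, though the recipe's support is successful use, without a direct comparison against high salt. Above roughly 25 mM monovalent ions, these vesicles clump and lose acidity during isolation. Results differ between labs, so split three batches of cells between both buffers, then compare clumping and pH in the same low-salt assay buffer. Don't rely on ATP to recover lost acidity. Unless your usual buffer does equally well, isolate at 4 °C in low-salt HEPES/Tris with 210 mM sucrose.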